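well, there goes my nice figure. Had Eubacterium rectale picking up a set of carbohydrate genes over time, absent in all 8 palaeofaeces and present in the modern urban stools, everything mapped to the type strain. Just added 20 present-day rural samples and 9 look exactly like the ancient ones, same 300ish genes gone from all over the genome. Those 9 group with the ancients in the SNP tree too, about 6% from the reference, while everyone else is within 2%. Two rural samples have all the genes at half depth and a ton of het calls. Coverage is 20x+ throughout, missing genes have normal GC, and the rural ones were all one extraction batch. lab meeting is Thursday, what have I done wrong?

Probably nothing at the bench. You most likely have two lineages, and mapping to one made their differences look like gene gain. At 6% divergence they may be separate species, and your ancient lineage is still around in rural people. Reads from a missing species map to its nearest relative, so even 20x doesn't establish identity. The two half-depth, het-rich samples look like carriers of both. A batch effect wouldn't split one batch along the SNP tree.

Before Thursday, I'd do this:

1. Plot allele frequencies at lineage-distinguishing SNPs in those two samples. The reference-type fraction should match the genes' relative depth, about 50%. Leave both out of the tree.
2. Assemble and bin a few of the nine and your best ancients individually, then run GTDB-Tk and compare ANI with the type strain and public MAGs of E. rectale, including its geographic subspecies, and relatives. Below 95% to the type strain, with higher identity among themselves, supports the split. Around 94% is borderline, so check that they form their own clade in a marker gene tree.
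3. Search those assemblies for the 300 genes at protein level, since divergent copies can fail to map. Run dbCAN too, as this lineage may have its own carbohydrate genes.
4. Remap everything competitively to both lineages, using damage-tolerant settings for the ancients. If assembly fails, use the closest public MAG and treat the assignment as provisional. Then compare SNPs and gene frequencies over time within each lineage.

Redraw the figure as the tree beside a gene presence heatmap, labelled ancient, rural and urban. Lineage replacement with urbanisation is a good hypothesis to present, though geography could also explain it, and distinguishing gain from loss needs an outgroup.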